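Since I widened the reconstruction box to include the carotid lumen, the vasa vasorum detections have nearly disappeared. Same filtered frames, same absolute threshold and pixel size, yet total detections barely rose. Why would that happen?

You are probably hitting a maximum number of detections per frame. The detector keeps the brightest candidates, so lumen bubbles now take the slots that used to go to the dim vasa vasorum. That also explains why adding a lumen full of bubbles barely raised the total.

Plot detections per frame before tracking for both boxes. A flat ceiling in the wide run confirms it. Look for a setting such as maximum particles or number of peaks, or a hard-coded sort and truncate, then remove it on a short block, changing nothing else. Do this even if it exceeds your expected bubble count, since clutter and noise may also take slots. The wall detections should return, but false ones can come with them, so treat this map as a diagnostic.

The lasting fix is to suppress clutter and noise before localization, until an avascular region is nearly empty. Also mask the lumen before peaks are ranked, or process wall and lumen separately, with limits that frames do not routinely reach. Masking afterward will not help, because the slots are already spent. Let the mask follow the wall through the cardiac cycle, with a margin of about one point spread function, so that luminal bubbles are not counted as vasa vasorum.

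If there is no ceiling, check whether the data are normalized to the box maximum before thresholding, which makes an absolute threshold relative, and use a fixed scale instead. Failing that, compare wall counts before and after tracking, and track the regions separately if the loss occurs there.

Check the original box for the ceiling too, since such similar totals suggest it was already undercounting.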